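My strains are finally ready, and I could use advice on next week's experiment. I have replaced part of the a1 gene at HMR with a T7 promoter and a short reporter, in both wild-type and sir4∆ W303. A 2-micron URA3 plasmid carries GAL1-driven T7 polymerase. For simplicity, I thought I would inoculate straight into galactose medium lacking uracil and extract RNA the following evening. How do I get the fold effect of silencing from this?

Hold the galactose back until the day of harvest. Wild-type chromatin resists the polymerase well at first, but transcripts build up with continued exposure. You could see only a few-fold effect where an early sample would show a hundredfold or more.

Using colonies from galactose-free plates, start three cultures per strain at 30°C in uracil dropout medium with 2% raffinose. Dilute them the next morning to OD600 0.15. At 0.7, remove an uninduced aliquot and add one-ninth volume of warm 20% galactose. Freeze pellets for RNA and protein after 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to keep the density steady.

Run random-primed RT-qPCR on total RNA. Your fold effect is the control-normalized reporter level in sir4∆ over that in wild type. Aim to report it at two hours, labeled as such, once a pilot confirms abundant mutant RNA and near-baseline wild-type RNA.

Blot for equal polymerase, run empty-vector controls for background, and dilute mutant RNA to verify that the wild-type signal is measurable.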